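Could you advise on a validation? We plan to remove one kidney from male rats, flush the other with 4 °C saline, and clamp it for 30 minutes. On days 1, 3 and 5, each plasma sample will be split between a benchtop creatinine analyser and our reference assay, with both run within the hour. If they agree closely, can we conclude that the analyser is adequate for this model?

Deterioration in storage is the obvious concern, but your samples are read within the hour. More interesting is that you replace blood with an unbuffered fluid just as oxygen runs out, which probably promotes cell swelling. A cold saline flush can injure rat kidneys more, and for longer, than warm clamping alone. Results differ among labs, so anyone calling that flush protective should check it against an unflushed group.

To mislead, though, the extra injury must differ between the things compared, or be credited to something else. You are comparing two readings of one sample. Whatever the flush adds to creatinine is present in both tubes.

So yes, close agreement would support using the analyser over the range tested. Keep your surgery as planned, set acceptable limits beforehand, and plot each pair's difference against its mean, allowing for repeated samples from each rat.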